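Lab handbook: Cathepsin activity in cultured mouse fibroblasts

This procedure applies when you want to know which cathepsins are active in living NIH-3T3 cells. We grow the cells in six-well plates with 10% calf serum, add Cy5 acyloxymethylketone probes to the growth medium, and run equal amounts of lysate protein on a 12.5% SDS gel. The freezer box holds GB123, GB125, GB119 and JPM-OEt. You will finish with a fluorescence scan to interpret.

A hasty reading would count the bright 66 kDa band as a protease, or blame a tube mix-up when it appears in the inactive control. Non-quenched probes label serum albumin without their warhead, and SDS-PAGE does not remove the signal.

1. Pretreat paired wells for one hour with 50 µM JPM-OEt or 0.1% DMSO, to test dependence on protease activity.
2. Add 1 µM active GB123, inactive amide GB125 or quenched GB119 for four hours. The amide tests dependence on the warhead. Keep a vehicle-only well, which should be blank.
3. Scan the whole gel so that albumin is visible. Expect it to be strong with GB123 and GB125, even after inhibitor, and weak with GB119.
4. Score only bands that the inhibitor suppresses and GB125 fails to label. Look around 24–35 kDa, remembering that GB119 may miss cathepsin B. Investigate any GB125 signal there first.
5. Measure each accepted band separately, because lane totals overstate activity.
6. Recheck the GB125 pattern whenever conditions change, because the evidence is qualitative and albumin carryover can vary.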